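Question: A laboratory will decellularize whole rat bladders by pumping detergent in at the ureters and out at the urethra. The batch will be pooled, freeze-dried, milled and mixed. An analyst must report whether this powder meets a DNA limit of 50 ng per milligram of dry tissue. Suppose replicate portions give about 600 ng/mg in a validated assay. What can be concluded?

Model answer: Water content often confuses comparisons with this limit, but the powder is weighed dry. The processing is more notable, since fluid is driven into a flexible organ that empties with difficulty. Filled bladders keep more DNA and less matrix than bladders drained through a cut apex, probably because washings stagnate and the wall is stretched. This would mislead anyone using the result to judge what the detergents can achieve.

The analyst, though, is asked only what this powder contains. DNA retained through poor drainage is really present and counts toward the limit like any other DNA. Filling may explain the high value, but cannot make it a false measurement, so no comparison with opened bladders is needed. The analyst should report that the batch fails, at about twelve times the limit.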